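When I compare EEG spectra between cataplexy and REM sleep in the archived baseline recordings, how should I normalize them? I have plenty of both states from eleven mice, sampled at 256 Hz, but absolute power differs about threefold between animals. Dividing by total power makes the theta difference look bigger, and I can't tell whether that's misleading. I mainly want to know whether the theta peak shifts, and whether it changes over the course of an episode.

For peak frequency you don't need to normalize at all, because rescaling a spectrum doesn't move its peak. A threefold spread between mice is common and mostly reflects the electrodes. Dividing by each state's total power can mislead about theta amplitude, though, since less delta automatically means more relative theta. For plots and power comparisons, divide both states by one value per mouse, such as its mean 1 to 30 Hz power in REM.

I'd use Welch spectra with 2 second Hann windows (512 samples) and 50% overlap, excluding artifacts and windows that straddle transitions. That gives 0.5 Hz bins, or you can get 0.25 Hz with 4 second windows if episodes are long enough. Fit the aperiodic background over about 2 to 30 Hz, for example with specparam, and take the center of the peak between 5 and 10 Hz, since a different background slope can mimic a small shift. If the peak is broad, use the theta centroid after subtracting the background. Where there is no clear peak, record it as missing and report how often that happens. Then compare states using the eleven paired differences, with a confidence interval.

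For the time course, slide a 2 second window in 0.5 second steps, align to onset and separately to offset, and average within each mouse first. A simple test is the first versus last 10 seconds of episodes lasting at least 30 seconds, asking whether that change differs between states. To use the whole trajectory, fit a mixed model to nonoverlapping windows, with a state by time interaction, episodes nested within mice and autocorrelated errors.

Watch for episode length, because only long episodes contribute to late time points, which can create an apparent drift. Repeat the analysis on cataplexy and REM bouts of similar duration, ideally all from the dark phase so that time of day is matched too.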